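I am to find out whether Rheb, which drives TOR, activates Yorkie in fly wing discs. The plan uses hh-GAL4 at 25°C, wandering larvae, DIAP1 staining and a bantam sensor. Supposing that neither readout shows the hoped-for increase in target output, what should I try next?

Both readouts are finished products, and I am disturbing the cell's whole economy. A treatment that broad can change how much product survives, whatever happens at the gene. Oxidants make bacterial promoters look less induced than they are, probably by damaging the reporter enzyme or hindering its production.

My vulnerable products are DIAP1 and bantam. Both oppose apoptosis, so a response favouring death could lower them together, though the mechanism is unknown. Driving Rheb harder might only persuade me that it inhibits Yorkie.

In these discs, high TOR lowers both with no detectable loss of Yorkie activity. So I will try fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, using Yorkie knockdown to confirm that they can fall. If readouts conflict, I will measure enhancer occupancy by chromatin immunoprecipitation, with 150–200 discs per genotype. Any reverse experiment needs the same reporters, because inhibiting TOR makes pouch Yorkie more nuclear and less phosphorylated while its binding and output drop.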